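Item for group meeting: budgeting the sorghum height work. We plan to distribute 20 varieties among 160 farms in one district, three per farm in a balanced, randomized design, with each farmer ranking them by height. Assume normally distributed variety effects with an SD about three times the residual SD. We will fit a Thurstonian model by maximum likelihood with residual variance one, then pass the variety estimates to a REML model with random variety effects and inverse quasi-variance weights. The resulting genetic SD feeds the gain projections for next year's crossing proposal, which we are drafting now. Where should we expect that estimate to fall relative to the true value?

The design gives each variety 24 appearances, with each pair meeting two or three times. Farm effects cancel within rankings, and randomization should connect the varieties well. Fixing residual variance at one simply sets the units, so the target is a genetic SD of about three.

With differences that large, only about one pairwise comparison in ten reverses the true order. Those reversals are what tell the model how far apart varieties lie, and they occur mostly in the crowded middle. Sparse reversals tend to stretch maximum likelihood estimates outward, which initially suggests an overestimate. In the tails, however, there is a substantial chance that the tallest variety always ranks first, the shortest always ranks last, or a small group separates completely. Their distances from the rest then have no finite estimate, and the software returns large values with enormous quasi-variances.

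At the second stage, those varieties receive almost no weight. Ordinary differences in precision would matter little against a genetic variance of nine, but these are large enough to remove varieties in effect, precisely because they are extreme. REML assumes that precision is unrelated to the effect itself, so it reads the trimmed distribution as the whole. Losing just the tallest and shortest of 20 reduces the SD by roughly 15 percent, and losing groups costs more. Stretching among the remainder offsets some of this, and could dominate if no variety separates.

On balance, the estimate is more likely to fall below the true value, making the gain projections conservative. Confidence in that direction is only moderate, since sampling 20 varieties itself adds about 16 percent uncertainty. Before fixing a number in the proposal, simulate this design through both fitting stages at an SD of three and use the resulting bias and spread to set the projected range.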